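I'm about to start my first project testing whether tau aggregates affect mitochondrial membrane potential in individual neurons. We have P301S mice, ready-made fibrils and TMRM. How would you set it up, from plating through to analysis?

Plate neonatal cortical neurons from genotyped pups at about 50,000 per square centimetre on gridded, poly-D-lysine-coated glass dishes. At day 7, add sonicated fibrils (start around 100 nM monomer equivalent) or vehicle, including wild-type littermate cultures. Confirm in a pilot that inclusions form by day 18 to 21.

Load 20 nM TMRM for 40 minutes at 37 °C and leave it in the bath. Image at low, fixed laser power, finishing with 2 µM FCCP to establish background. Dimmer mitochondria suggest depolarisation.

TMRM won't survive fixation, so note grid positions, fix in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and MAP2. Extraction can hide diffuse or punctate AT8 in inclusion-free neighbours. This varies between systems, so check in your pilot whether they exceed unseeded P301S levels, and if so, score them separately.

Blind to tau status, measure FCCP-subtracted mitochondrial intensity per soma. Compare inclusion-bearing neurons with apparently unaffected neighbours, and both with unseeded P301S neurons, since impaired neighbours would mask an effect. Use at least four independent preparations as your replicates.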